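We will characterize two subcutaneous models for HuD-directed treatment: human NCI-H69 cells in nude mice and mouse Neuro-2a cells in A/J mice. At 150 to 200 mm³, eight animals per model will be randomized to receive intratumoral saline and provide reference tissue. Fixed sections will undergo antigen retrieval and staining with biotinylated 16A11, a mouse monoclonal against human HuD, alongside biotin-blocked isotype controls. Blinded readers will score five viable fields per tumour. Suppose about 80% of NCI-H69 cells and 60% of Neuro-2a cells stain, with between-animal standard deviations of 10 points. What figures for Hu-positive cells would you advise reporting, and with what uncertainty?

If these percentages proved wrong despite clean controls, the first place to look would be antibody recognition, since an isotype control says nothing about what the antigen-binding site detects. An antibody raised against human HuD might miss the mouse protein. However, Hu proteins are highly conserved, and 16A11 is a standard neuronal marker in rodent tissue. Staining in 60% of Neuro-2a cells also argues against failed recognition. Species difference is therefore an unlikely explanation for the lower figure.

The same controls would not reveal binding to related proteins. The 16A11 epitope is shared by the neuronal Hu proteins HuC and HuB, while the ubiquitous HuR is not appreciably recognized. Unrelated binding would have to label many otherwise negative cells to shift these figures, which is unlikely for this antibody in neuroendocrine and neuroblastoma lines. Recognition of HuB and HuC fits a count of Hu-positive cells, and would matter only for a claim about HuD alone.

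A further candidate is background from mouse immunoglobulin or tissue biotin. Direct biotinylation removes the need for an anti-mouse secondary, and the blocked isotype sections would expose residual detection background. Neither is likely to account for a meaningful share of the staining.

The figures can be reported as measured: about 80% Hu-positive cells for NCI-H69 and 60% for Neuro-2a, each with a between-animal standard deviation of 10 percentage points and eight animals. With the five fields combined into one value per tumour, the standard error is 3.5 points, and a t multiplier of 2.36 gives 95% confidence intervals of approximately 72 to 88% and 52 to 68%. These describe neuronal Hu immunoreactivity by 16A11 in viable regions of saline-injected tumours, and are suitable reference values for the two models.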